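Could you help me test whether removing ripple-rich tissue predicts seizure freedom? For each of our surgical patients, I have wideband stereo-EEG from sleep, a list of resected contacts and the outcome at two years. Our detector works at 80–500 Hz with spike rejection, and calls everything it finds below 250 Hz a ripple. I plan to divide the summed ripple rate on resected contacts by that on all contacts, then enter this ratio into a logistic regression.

First remeasure every event's peak frequency on the unfiltered EEG, searching down to 60 Hz. Short gamma bursts spill energy into your detection band and pass spike rejection, so your ripple counts probably include some. They might be a fifth of all detections, and if they are unevenly spread across contacts, they will shift your ratio.

Handle any 60 Hz mains interference, then apply a Stockwell transform to a one-second raw segment per event. Use the filtered envelope's maximum only to choose the time point. Take the peak within 60–500 Hz, confirming that a trough divides it from slower rhythms. Check borderline cases against raw cycle spacing, where intervals longer than 12.5 ms mean less than 80 Hz.

Build your ratio from events peaking at 80 to under 250 Hz, and fit the regression. Report gamma and fast ripple rates alongside it, including each patient's gamma fraction, since this varies. Also prespecify a model pooling all oscillations. Gamma may mark epileptic tissue too, and dropping it has not been shown to improve localization. Separating it lets you attribute an association to ripples.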